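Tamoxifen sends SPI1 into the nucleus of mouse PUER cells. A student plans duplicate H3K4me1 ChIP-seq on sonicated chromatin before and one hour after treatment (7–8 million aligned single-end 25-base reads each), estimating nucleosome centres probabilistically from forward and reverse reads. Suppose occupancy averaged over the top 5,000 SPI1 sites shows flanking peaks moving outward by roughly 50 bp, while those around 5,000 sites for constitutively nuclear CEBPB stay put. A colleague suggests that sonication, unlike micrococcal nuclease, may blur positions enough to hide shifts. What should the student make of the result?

Micrococcal nuclease trims DNA close to the nucleosome's edges, whereas sonication breaks it at more variable distances. Forward and reverse reads still accumulate on either side of each immunoprecipitated nucleosome, however, so its centre can be estimated, with less precision. At 7–8 million reads, many individual positions will be uncertain.

Could that blur matter here? Even if each centre were uncertain by roughly 50 bp, averaging over 5,000 sites would reduce the random error in the mean to the order of a base pair, or a few if only some sites were informative. Scatter mainly broadens and lowers the averaged peaks. The colleague's concern would deserve weight if no movement had been seen, but the flanking peaks are resolved and have visibly moved.

To create a false shift, shearing would have to differ systematically between treated and untreated samples. A general difference of that kind should also affect the CEBPB profiles, which come from the same libraries and stay put. The timing and direction make sense too, since an hour is ample for SPI1 to enter the nucleus, bind and recruit remodellers.

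The student should accept the result: inducing SPI1 moves the flanking H3K4me1-marked nucleosomes outward from its strongest binding sites by roughly 50 bp on average. Sonicated chromatin is adequate for that conclusion.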